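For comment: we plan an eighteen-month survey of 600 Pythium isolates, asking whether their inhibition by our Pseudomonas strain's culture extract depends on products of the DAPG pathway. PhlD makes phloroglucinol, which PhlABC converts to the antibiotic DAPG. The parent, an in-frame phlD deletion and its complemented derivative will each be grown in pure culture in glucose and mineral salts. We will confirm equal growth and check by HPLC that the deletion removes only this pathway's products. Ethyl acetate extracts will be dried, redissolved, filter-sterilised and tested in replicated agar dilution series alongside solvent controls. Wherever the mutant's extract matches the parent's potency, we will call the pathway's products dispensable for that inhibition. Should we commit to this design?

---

Your conclusion rests on equal potency, so I looked for ways the two extracts could match even though the pathway's products were responsible for the inhibition.

The most interesting is that the mutant might still make DAPG. It retains PhlABC, so phloroglucinol from a neighbouring organism or a complex medium could bypass the deletion. Your design closes that route, because each strain grows alone on glucose and salts, and Pythium meets only a sterile solvent extract, with no living bacteria to convert anything. Your HPLC comparison would also reveal any restored product.

The mutant might instead make more of another inhibitor, replacing the lost activity. I know that phloroglucinol influences pyoluteorin production in some Pseudomonas strains, so knock-on changes are plausible in general. However, you will confirm that only this pathway's products disappear, with equal growth and a complemented strain in support. Compensation by something invisible to HPLC remains possible, but it would have to mimic the lost potency closely, and nothing suggests that.

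Could both extracts simply lack DAPG? Showing that the deletion removes the products requires detecting them in the parent, and DAPG is readily recovered in ethyl acetate. Could both inhibit so strongly that a difference is hidden? At a single dose they could, but your dilution series compares them where inhibition is partial, and the solvent controls exclude a shared vehicle effect.

Finally, another compound could be potent enough to account for the inhibition at every informative dilution, even in an isolate that is sensitive to DAPG. That would undermine a claim that the isolate is resistant to DAPG, or that the pathway is unimportant on roots. You are claiming only that its products are dispensable for inhibition by this extract, and in that case they would be.

I am fairly confident that a match will mean what you say it means, since the credible alternatives are either excluded by your design or compatible with your wording. Commit to the survey as planned.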